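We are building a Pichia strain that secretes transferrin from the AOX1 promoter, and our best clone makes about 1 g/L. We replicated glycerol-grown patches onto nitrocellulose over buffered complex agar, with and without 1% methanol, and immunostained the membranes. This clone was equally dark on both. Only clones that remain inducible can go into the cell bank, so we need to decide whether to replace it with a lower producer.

Keep the clone for now. Captured protein is roughly secretion rate R times incubation time t, and color plateaus above some amount S. Leaving glycerol probably permits a fraction f of induced secretion. Whenever fRt exceeds S, both membranes look maximal, even if f is tiny. High producers can therefore fail your screen while remaining inducible.

This explanation is untested, so measure induction directly. Western blot serial dilutions of induced and uninduced supernatants from density-matched cultures, using an empty-vector strain as the negative control. Bank the clone if methanol clearly raises secretion.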